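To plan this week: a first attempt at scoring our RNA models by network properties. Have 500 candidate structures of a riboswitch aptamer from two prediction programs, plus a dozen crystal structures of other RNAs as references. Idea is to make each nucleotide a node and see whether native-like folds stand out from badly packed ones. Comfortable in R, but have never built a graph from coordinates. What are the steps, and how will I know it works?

I'd use bio3d and igraph, and get the crystal structures working first. Read each with read.pdb, keep one RNA copy, and remove water, ions, ligands and hydrogens, taking care to retain modified nucleotides.

Join two nucleotides when any heavy atoms are within 4.5 Å, excluding immediate chain neighbours. Pass that matrix to graph_from_adjacency_matrix in undirected mode, and check one graph against its structure in a viewer. Calculate mean degree, clustering, mean shortest path and contacts per nucleotide outside the stems. That last one is the most promising, since even bad models have good helices. Restore backbone edges for path lengths.

To test it, generate decoys of your reference RNAs with both programs, and see whether the scores rank low-RMSD models highly within each RNA. Comparing raw values across RNAs mostly measures size. Set the scoring on eight references and test on the other four, then check that rankings survive cutoffs of 4 and 5 Å.

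It works if it beats radius of gyration alone and holds within each program, since otherwise you may just be detecting compactness or software habits. Filter severe clashes first, because they masquerade as good packing.

This week, aim for the graphs and two or three decoy sets. If the scores don't discriminate, try rsRNASP or ARES, and favour folds that both programs find.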